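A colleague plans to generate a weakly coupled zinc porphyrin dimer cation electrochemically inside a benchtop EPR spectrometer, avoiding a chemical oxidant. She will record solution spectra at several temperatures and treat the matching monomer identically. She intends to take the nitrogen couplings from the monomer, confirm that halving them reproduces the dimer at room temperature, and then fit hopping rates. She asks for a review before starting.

Exchanging only the nitrogens is the routine approach, but it can fit poorly, and her room-temperature check will not reveal that. Making the cation at an electrode changes nothing about this. Hopping averages every hyperfine coupling, including the hidden proton ones. I suspect that leaving out this modulation contributes to the misfit, though I would not bet against plain missing static broadening, which would explain a poor monomer fit too.

I would send frozen dimer and monomer samples for ¹H ENDOR. She should simulate those spectra with distributed point-dipole tensors, retaining the DFT pattern within each fragment but fitting the porphyrin's spin fraction, since DFT gives the linker too much. The five largest isotropic proton couplings should then be exchanged with the four nitrogens on each site.

My first try for the residual width would be a monomer fit at each temperature, using identical couplings and a rate of 10⁻¹⁰ MHz. She can expect closer spectra without assuming truer rates. I recommend proceeding with these changes, omitting any temperature at which a delocalized dimer of similar size broadens.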